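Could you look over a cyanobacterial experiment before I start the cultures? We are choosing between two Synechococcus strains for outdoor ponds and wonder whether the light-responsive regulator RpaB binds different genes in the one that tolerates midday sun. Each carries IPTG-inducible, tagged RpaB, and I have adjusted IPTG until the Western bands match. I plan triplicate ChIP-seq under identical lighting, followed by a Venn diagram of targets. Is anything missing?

Add a second dose for each strain, and measure phosphorylation. Even under identical lighting, the phosphorylated share might differ about fivefold, placing shared sites on either outer side of your diagram.

1. Find a low IPTG dose giving clean peaks, then quadruple it and confirm that RpaB rises.
2. Run cold, unboiled extracts from all four conditions on Phos-tag gels beside a heated control. Record shifted signal over total RpaB signal.
3. Perform your triplicates at both doses together, with untagged and uninduced controls. Extra protein may recover sites in one strain but add background in the other.
4. Use common thresholds, and call a site shared when each strain passes at either dose. Show each dose too.
5. Read each site's enrichment alongside phosphorylation, treating promoters and non-promoters separately. A longer peak list need not mean more active RpaB.

Findings vary among labs and may not carry over to cyanobacteria. Before claiming strain-specific targets, check which peaks change in a kinase-deficient derivative of the more phosphorylated strain, if it is viable.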